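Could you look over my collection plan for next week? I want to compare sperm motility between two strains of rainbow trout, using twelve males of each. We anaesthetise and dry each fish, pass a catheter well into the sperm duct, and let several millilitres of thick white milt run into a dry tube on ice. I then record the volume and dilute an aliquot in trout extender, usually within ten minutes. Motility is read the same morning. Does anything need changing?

You can keep your order of work. I would ask for extender in the collecting vessel if urine were bound to get into the milt, as happens in Senegalese sole, whose pore is too narrow to catheterise easily. There, urine appears to activate the sperm, and minutes without dilution do harm. Your catheter takes milt from inside the sperm duct and bypasses the urine, so the cells stay inactive in their own seminal plasma.

1. Collect into dry tubes as planned, making sure that no tank water drips in.
2. Keep the milt cold in a shallow layer with air above it. Record the volume and then dilute your aliquot, using the same ratio for every male.
3. Alternate between strains as you work, so that neither waits longer for its reading.
4. Look at a drop before activation as a routine check that the sperm are still.
5. Activate with your usual trout solution and read three replicates at one fixed, early time, such as ten seconds. Compare the strains using one mean per male.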